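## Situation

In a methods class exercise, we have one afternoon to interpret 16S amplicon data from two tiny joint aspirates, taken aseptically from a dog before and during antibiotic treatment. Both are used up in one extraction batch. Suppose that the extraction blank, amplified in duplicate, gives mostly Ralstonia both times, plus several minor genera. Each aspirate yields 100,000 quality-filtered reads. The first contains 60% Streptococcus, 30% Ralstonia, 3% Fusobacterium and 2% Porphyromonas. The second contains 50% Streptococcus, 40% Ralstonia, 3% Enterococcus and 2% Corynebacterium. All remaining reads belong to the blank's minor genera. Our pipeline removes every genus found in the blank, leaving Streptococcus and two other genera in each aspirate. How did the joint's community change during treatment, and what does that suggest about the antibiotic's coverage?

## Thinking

It is tempting to say that the anaerobes disappeared, Enterococcus and Corynebacterium moved in, and Streptococcus survived. That even sounds like a plausible antibiotic spectrum, so let's see what had to happen to the molecules to produce it.

Each tiny aspirate brought some bacterial DNA into the extraction, and the reagents added their own. Ralstonia makes up 30% and 40% of the reads, so the sample's contribution was on the same scale as trace contamination. The four interesting genera are each a tenth of the Ralstonia signal or less. They could easily have started as a handful of molecules, landing in one tube and missing the other by chance.

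Don't two or three thousand reads make them solid? They show that something was amplified, but PCR can make that many reads from a few templates. What about their absence from the blank? Duplicate amplification samples just one extraction twice. It identifies common contaminants well, but can miss sporadic ones, and it never encountered the dog's skin or the needle. Our pipeline thus removes the dependable contaminants and leaves any erratic ones looking like residents. Fusobacterium and Porphyromonas do make a believable pair in an infection, but a trace of dog saliva on the skin could supply both.

Streptococcus is different, because it dominates both samples and is absent from the blank. After filtering, it is about 92% and 91%, which says nothing about load. We could use Ralstonia as a rough internal standard, giving a fall from 2 to 1.25, but differences in aspirate volume or recovery could explain that much. Dead streptococci also leave amplifiable DNA, so persistence need not mean survival. With both aspirates used up, we cannot extract again to see which minor genera recur.

So I would report that Streptococcus DNA dominates at both times and is probably real, while the apparent turnover cannot be distinguished from contamination and chance sampling. A real change remains possible, but I am confident these data do not establish one, and they support no conclusion about the antibiotic's coverage.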